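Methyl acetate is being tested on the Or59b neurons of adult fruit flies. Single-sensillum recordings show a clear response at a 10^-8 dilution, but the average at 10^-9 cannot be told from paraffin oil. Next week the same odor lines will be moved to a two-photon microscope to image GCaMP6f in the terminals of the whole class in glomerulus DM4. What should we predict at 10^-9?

Predict a small but detectable signal. Carrying the electrode null over to imaging ignores how many neurons each measurement contains.

Suppose baseline firing is 8 Hz and the window is 0.5 seconds. One Poisson neuron produces 4 ± 2 spikes. If the confidence interval and dose-response curve allow one extra spike, that is only half a standard deviation.

Now suppose 36 axons converge. Together they produce 144 ± 12 spikes, and the odor adds 36, or three standard deviations. In general, d′ = Δr√N/σ for rate increase Δr, N axons and single-cell rate noise σ. One fly thus contributes more neurons than a typical electrode series.

Outline DM4 as one region, average ΔF/F over repeats in each fly, and require a response above oil that rises with concentration. Include neighboring dilutions, because shared firing and imaging noise lower this ceiling and experimental support is limited.

If a treatment later moves this signal, check spike dose-response curves before crediting the receptors. Terminal calcium can change while firing stays constant.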